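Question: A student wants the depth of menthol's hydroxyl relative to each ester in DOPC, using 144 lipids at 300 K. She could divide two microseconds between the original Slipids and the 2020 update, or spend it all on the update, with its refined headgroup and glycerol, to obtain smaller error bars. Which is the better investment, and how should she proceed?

Model answer: Her depth scale is anchored to atoms immediately below the refined region. When parameters are optimised for one portion of a molecule, the portion joined to it can be pulled out of position. More sampling then narrows the error bars around a displaced value.

The esters are those anchors. In POPC, the update removes their expected depth offset, roughly quadruples the sn-1 order error and falsely splits the hydrogens at sn-1 C2 and C3, without changing the area. The backbone refit is probably responsible. DOPC has a different sn-1 chain, so the same fault is plausible but unproven. If it is present, she could report, very precisely and wrongly, that the hydroxyl is equally far from both esters.

She should divide the time, beginning with about 200 ns of menthol-free bilayer per version, with 1.4 nm cutoffs. She should compare upper-chain order with available NMR data, flag unsupported differences above 0.02 between hydrogens on one carbon, and test whether the sn-1 ester lies deeper beyond block-averaged uncertainty. She can then run menthol in both, basing her reported depths on the version that passes, which is likely to be the original.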